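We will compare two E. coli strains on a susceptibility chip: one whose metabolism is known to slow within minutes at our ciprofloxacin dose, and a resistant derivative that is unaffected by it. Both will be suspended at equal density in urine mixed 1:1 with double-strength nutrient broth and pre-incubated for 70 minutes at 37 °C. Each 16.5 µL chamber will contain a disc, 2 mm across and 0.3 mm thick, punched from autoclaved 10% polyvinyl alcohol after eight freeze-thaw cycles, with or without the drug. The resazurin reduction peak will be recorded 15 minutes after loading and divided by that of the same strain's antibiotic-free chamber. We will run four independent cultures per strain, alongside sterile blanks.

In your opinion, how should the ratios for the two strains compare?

The electrode measures resazurin that remains available for reduction. Active bacteria consume the dye and lower the peak, while inhibited bacteria leave more behind. Dividing by each strain's own drug-free chamber largely accounts for any difference in their baseline metabolism.

With such a short assay, the main question is whether ciprofloxacin leaves the gel in time. Freeze-thawed 10% polyvinyl alcohol is mostly water, and its mesh is open to a molecule this small. Taking a rough diffusion coefficient of 3 × 10⁻⁶ cm²/s, the time to cross 0.3 mm is about five minutes, and much of the drug will leave sooner. It can also spread roughly a millimetre through the liquid during the assay, a useful distance in so small a chamber. Release may delay the response a little, but should not erase it in a strain that slows within minutes at this dose.

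The disc occupies about 0.9 µL, or 6% of the chamber. Because the control also contains a disc, any dilution or dye uptake by the gel is shared. Sterile blanks will show the signal without bacterial consumption, and four independent cultures will provide an estimate of biological variation.

The susceptible strain should therefore give the higher ratio, above 1, while the resistant derivative should give a ratio close to 1.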